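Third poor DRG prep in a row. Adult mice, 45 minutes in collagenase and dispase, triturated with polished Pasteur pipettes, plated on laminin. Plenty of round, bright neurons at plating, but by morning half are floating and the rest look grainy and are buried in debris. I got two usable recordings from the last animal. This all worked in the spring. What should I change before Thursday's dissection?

My bet is damage during dissociation, especially if the enzyme lot has changed since spring. Make fresh enzyme and split Thursday's ganglia between 30 and 45 minutes. Triturate only five to eight times per pipette, without bubbles, and leave stubborn clumps behind. Check that the tips aren't polished too narrow. Spin through 15% BSA at about 200 g for 10 minutes to clear debris.

Poor attachment comes next, so put freshly thawed laminin over poly-D-lysine and don't let it dry. Allow an hour for attachment before flooding.

Also replace the medium and supplements, and check incubator CO2 and water.

Trypan blue on the floaters helps, since live ones implicate the coating. If both digests die, try a neighbouring lab's medium and incubator, and meanwhile record four to eight hours after plating.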